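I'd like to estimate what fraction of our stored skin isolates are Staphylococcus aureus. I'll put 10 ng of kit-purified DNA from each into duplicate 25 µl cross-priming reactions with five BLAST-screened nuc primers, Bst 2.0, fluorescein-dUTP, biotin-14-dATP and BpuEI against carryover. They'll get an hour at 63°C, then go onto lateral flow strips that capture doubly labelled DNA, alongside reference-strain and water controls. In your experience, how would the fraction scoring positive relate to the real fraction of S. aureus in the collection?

I'll follow the nuc gene from tube to strip. Ten nanograms is roughly three million S. aureus genomes, with most inhibitors left behind by the kit. Even inefficient amplification with labelled nucleotides should give ample product in an hour, so few true isolates will be lost.

The labels can go into any new DNA, so I wonder whether mispriming on other skin bacteria could produce a line. It could, but one stray extension makes very little material. A visible line needs sustained amplification, which requires several screened primers to find suitably spaced sites at 63°C. That is unlikely in ordinary skin staphylococci, and a non-aureus reference would check it. Primer-only products should also show in the water controls.

Finally, amplicon can escape when I open tubes and seed later reactions. BpuEI limits this, provided the product carries its site and gets a brief digestion near 37°C before heating inactivates the enzyme. Contamination common enough to shift the fraction should appear as positive blanks or discordant duplicates.

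With the controls behaving, I'd expect the positive fraction to closely match the real S. aureus fraction, with at most an occasional misclassified isolate, such as a close relative like S. argenteus.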